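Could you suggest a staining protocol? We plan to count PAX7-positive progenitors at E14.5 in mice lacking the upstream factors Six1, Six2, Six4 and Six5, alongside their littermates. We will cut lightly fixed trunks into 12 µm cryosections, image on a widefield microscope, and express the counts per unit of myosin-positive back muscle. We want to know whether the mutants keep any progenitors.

Most people would worry that smaller muscles give smaller counts, but dividing by myosin area takes care of that. My concern is that the genotype may change how detectable a cell is, as well as how many cells there are. Whenever cells in one group drop out of a measurement more readily, the comparison is skewed. Macrophage assays suffer this by another route: normal cells burst after inflammatory stimulation and stop contributing fluorescence, while rupture-resistant mutants remain, so the normal response reads too low.

In your case it is the mutant cells that drop out, probably because they make less PAX7 without its regulators. You could report complete absence where a much reduced population survives.

Citrate retrieval with Triton reveals PAX7 in littermates but fails in this knockout, so a handsome control cannot validate a blank mutant. Put rehydrated sections in acetone at −20°C for 10 minutes and air-dry for 10 minutes. Then block for 1–3 hours in 5% horse serum with 0.5% Triton, and apply primary antibody overnight at 4°C. The evidence is thin on whether to keep citrate beforehand, so test each treatment alone and both together on mutant back muscle, including no-primary slides. Use the winner throughout.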